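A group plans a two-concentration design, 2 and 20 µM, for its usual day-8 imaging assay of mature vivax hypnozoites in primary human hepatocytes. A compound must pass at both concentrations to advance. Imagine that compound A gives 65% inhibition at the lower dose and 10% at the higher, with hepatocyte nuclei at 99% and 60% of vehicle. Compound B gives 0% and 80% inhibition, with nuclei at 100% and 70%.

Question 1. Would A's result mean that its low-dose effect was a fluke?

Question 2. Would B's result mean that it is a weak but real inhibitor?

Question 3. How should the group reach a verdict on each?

Answer 1. No. In this assay, counts often fall with increasing dose and then rise again once host nuclei begin to disappear. A fits that pattern, since it inhibits with the hepatocytes intact and looks weak where 40% of nuclei are gone. Requiring a pass at both doses could discard it for the same reason that a single high dose could. The extra objects might be damaged parasites that the cells cannot clear, live parasites or stained debris. Whichever they are, the 20 µM well cannot count as a negative.

Answer 2. That would not be established. B's only inhibition comes with a 30% loss of nuclei. Toxic doses can lower parasite counts as well as raise them, and false hits can appear with as little as 15–20% loss. B could be active somewhere between the two doses, or it could merely be toxic.

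Answer 3. The group should replace its two-pass rule with the following procedure.

First, express the nuclei in every well as a percentage of vehicle. Treat wells at about 80% or below as unresolved, and retest those compounds whatever their parasite counts. Both A and B qualify. Across a whole library, this precaution may bring back few hits.

Second, test twelve concentrations in duplicate, going down from 50 µM in threefold steps, and record parasites and nuclei at each.

Third, determine the concentration that causes 20% nuclei loss.

Fourth, plot all the points, but exclude from the sigmoid fit those showing both toxicity and rebound. Leaving them in would drag down the fitted maximum and distort the potency estimate.

Finally, look for reproducible inhibition at doses with no nuclei loss, accepting a partial effect. Advance A if its low-dose inhibition repeats. Advance B only if it too inhibits with the host cells intact, and otherwise drop it.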